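A proofreading mutation is meant to let biochemists watch an enzyme attach amino acids to transfer RNA without removing its mistakes. In some isoleucine enzymes, it also slows attachment severalfold, for reasons unknown. Comparing a wrong amino acid in the mutant with the right one in wild type then mistakes that slowing for discrimination.

Whenever a variant differs in two ways and we count only one, our explanation absorbs the effect of both.

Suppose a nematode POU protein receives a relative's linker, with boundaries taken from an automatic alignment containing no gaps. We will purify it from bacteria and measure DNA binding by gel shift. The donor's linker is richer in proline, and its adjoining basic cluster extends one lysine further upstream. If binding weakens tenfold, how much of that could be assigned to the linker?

This comparison also contains an uncounted difference. Replacing the linker is deliberate, as disabling proofreading is. Extending the cluster is incidental, as slower attachment is: without a gap, the donor's first lysine lines up with linker and gets transferred. The tenfold loss could thus overstate the linker's contribution. An imported arginine apparently worsens an Oct4 chimera's reprogramming defect, but a lysine's effect on this binding assay remains to be measured.

Here, unlike in the enzyme, the second change can be designed away. Treat each cluster as a block, align its first and last residues with the other's, and allow an internal gap. Cut just upstream of each block, even at the cost of one residue's length. Compare versions with and without the lysine against wild type at equal concentrations. A third, with a neutral residue there, should help separate charge from spacing. Only the loss that persists across versions belongs to the linker.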